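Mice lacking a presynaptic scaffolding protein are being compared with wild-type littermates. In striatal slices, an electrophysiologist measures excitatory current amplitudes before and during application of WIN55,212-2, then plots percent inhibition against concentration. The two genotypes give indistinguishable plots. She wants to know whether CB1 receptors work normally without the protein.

Let drive S equal efficacy times occupied functional receptors. Inhibition saturates, roughly as I = Imax × S/(1 + S). For efficacious WIN, S is large, so losses barely lower the plateau. For partial agonists, S is small, so inhibition falls almost proportionally. This model predicts a shifted WIN EC50, but even that can stay unchanged, possibly through ligand-specific coupling.

Therefore, compare genotypes using the partial agonist THC (0.01–1 µM) and endogenous 2-AG (0.1–10 µM), stimulating at 0.1 Hz. Weaker responses indicate impaired CB1 function. Experimental support is mixed, so check against WIN in matched slices.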